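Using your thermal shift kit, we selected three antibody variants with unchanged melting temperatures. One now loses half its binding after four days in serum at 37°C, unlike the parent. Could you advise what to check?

The likeliest cause is a chemical change in a binding loop, which melting temperature would not predict. Incubate variant and parent in serum and PBS at 37°C, sampling on days 0, 2 and 4.

- Loss in both suggests deamidation, aspartate isomerisation or oxidation. Locate the site by peptide mapping, then substitute it.
- Loss only in serum, with fragments on a reducing Western blot, suggests proteolysis. Map and remove the cleavage site.
- Loss only in serum, with intact antibody, suggests binding to serum components, especially if day 0 recovery is low. Revert added hydrophobic or positive residues.

Also run size exclusion on the PBS samples to check for aggregation. Serum's mild crowding might promote aggregation that PBS misses, so if the loss remains unexplained, repeat this with fluorescently labelled variant and parent incubated in serum. If your other two variants retain binding in serum, advancing one of them is the quickest solution.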